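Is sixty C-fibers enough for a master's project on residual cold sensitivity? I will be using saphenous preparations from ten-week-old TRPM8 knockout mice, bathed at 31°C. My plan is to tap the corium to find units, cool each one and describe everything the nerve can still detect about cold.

Look at your search before your sample size. Tapping can miss mechanosensitive fibers that give about triple the normal cold discharge. Maybe a 31°C bath leaves them adapted, or maybe there are just few of them.

Warm the bath to 33–35°C and search each filament by tapping and by moving ice just above the corium. Retest strong responders from 34°C and 30°C, counterbalanced, and redo any cool-bath sample if the lower start silences them. Calculate prevalence from tapped units only. If ice finds extra fibers, report them separately and try keeping both searches throughout, including in any controls.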